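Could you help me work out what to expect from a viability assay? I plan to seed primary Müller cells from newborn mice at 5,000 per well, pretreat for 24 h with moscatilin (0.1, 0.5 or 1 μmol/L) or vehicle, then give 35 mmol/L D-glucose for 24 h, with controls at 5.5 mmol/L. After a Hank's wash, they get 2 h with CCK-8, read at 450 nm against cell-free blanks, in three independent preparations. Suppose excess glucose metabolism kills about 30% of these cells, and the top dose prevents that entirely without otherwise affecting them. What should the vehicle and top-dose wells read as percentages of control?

CCK-8 reports the cellular reduction of a tetrazolium salt to a coloured formazan, so absorbance reflects the number of living cells multiplied by their average reducing activity. If this experiment gave a wrong answer despite clean blanks and consistent controls, the likeliest hidden step would be the assumption that each surviving cell reduces dye at the control rate.

Extra glucose could raise the supply of NADH and NADPH and so mask cell loss. To hide a 30% loss completely, however, each survivor would need to produce about 43% more formazan. Glucose at 5.5 mmol/L already largely saturates hexokinase, and 5,000 cells are unlikely to exhaust it in an ordinary well volume over this period. The wash also removes the high-glucose medium before the dye is added. Some metabolic adaptation could persist, but a 10% change per cell would only move a reading of 70% to 63% or 77%.

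A second possibility is that moscatilin, a phenolic antioxidant, reduces the dye directly and mimics rescue, which drug-free blanks would miss. That would require enough compound to replace nearly a third of the control signal. The starting concentration is at most 1 μmol/L and most is washed away, whereas a normal reading represents roughly tens of micromoles of formazan per litre. Any direct contribution should be negligible.

After blank subtraction, the high-glucose vehicle wells should therefore read about 70% of the 5.5 mmol/L control, and the wells given 1 μmol/L moscatilin should read about 100%. Making up the CCK-8 in the same medium for every well will keep that comparison fair.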